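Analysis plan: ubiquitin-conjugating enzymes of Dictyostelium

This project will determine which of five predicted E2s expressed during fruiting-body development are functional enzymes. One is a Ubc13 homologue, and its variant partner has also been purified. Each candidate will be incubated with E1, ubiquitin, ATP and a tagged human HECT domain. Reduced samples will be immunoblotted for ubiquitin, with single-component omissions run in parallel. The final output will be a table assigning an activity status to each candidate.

Loss of signal on omitting a candidate will not qualify it as active, because omission also removes any noncatalytic effect of the protein. Truncated HUWE1 can respond to an E2 variant incapable of carrying ubiquitin. The generality of this behaviour is unestablished, so we will control for it with our construct.

An assignment of "transfers ubiquitin" will require two findings. First, a ligase-free charging reaction must yield a species about 8.5 kDa larger than the candidate that is lost upon reduction. Second, conjugate formation must fail when the candidate is replaced by an equimolar catalytic cysteine-to-alanine mutant. Mutants will be purified identically and checked for folding and absence of charging.

Where a mutant supports conjugation, the entry will read "transfer unresolved", and both forms will be retested with a compatible RING ligase. Candidates with omission data alone will be entered as "preparation required, catalysis untested".

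The Ubc13 homologue will be charged in the absence of its partner, and its ligase reactions will be performed with and without the partner. No negative assignment will be made until blots have been examined for monoubiquitinated products and unanchored chains, including the 17 kDa dimer.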